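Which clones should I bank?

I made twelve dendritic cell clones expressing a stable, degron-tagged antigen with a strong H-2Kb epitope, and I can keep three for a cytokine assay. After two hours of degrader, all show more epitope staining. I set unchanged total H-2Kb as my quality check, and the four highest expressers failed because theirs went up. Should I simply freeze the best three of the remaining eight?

Best answer: Keep those four for now, as they may be your best presenters. Suitable peptides appear to limit surface class I, so rapidly destroying a plentiful antigen can create extra H-2Kb complexes.

Retest with vehicle and degrader, adding an H-2Db-specific antibody and the parental line. Pass clones whose H-2Db stays flat, provided the parental line does not respond. Then choose by epitope fluorescence minus stained parental background, without dividing by H-2Kb. Rising totals have been shown in just one macrophage line, so let these controls decide for your clones.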